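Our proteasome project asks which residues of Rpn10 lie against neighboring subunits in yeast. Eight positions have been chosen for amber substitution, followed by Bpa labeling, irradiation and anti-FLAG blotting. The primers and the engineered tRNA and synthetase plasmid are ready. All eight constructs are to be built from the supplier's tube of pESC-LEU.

This vector carries a leucine tRNA gene starting 463 nucleotides before LEU2's start codon. It reportedly suppresses Bpa incorporation strongly, so using it unchanged risks missing Rpn10 contacts.

1. Confirm that HpaI and SfoI each cut once, to avoid losing other sequence.
2. Cut with both, purify the backbone and religate, which disables the tRNA gene.
3. Sequence the join and test leucine-free growth, to verify the deletion and marker.
4. Build all eight mutants from this clone, so each inherits the deletion.
5. Keep one stock-vector counterpart for comparison, because the effect has not been quantified.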